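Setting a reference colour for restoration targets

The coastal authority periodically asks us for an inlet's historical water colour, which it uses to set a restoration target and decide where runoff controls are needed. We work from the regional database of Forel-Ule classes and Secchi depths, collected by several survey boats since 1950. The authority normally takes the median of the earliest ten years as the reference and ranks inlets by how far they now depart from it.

Confirm that the reference years could register brown water. Boats carrying the Forel set (1-11) without the Ule set (12-21) produced valid-looking readings that would make a naturally brown inlet seem degraded.

1. Check for separate Ule numbering, then set values outside 1-21 to missing. Leave outliers for now, because rare early highs may be correct.
2. Plot class counts by year, pooling stations that shared equipment. Tabulate maxima and shares of blanks, 11s and readings of 12 or more to expose any ceiling.
3. Repeat for Secchi depths of 2 m or less, since clear water seldom needs high classes. Adjust the cutoff to where Ule classes are common in known full-scale years. Remember that green blooms can stay below 12.
4. Calculate each year's expected Ule count as n × p, with n its turbid samples and p the share of comparable full-scale samples reaching 12. This is the deciding check. Almost none against many expected means probable capping, whether or not anyone recorded an equipment change. Surplus 11s or blanks strengthen the case.
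5. Identify when Ule classes become consistent, because isolated earlier appearances may reflect occasional use. If they occur throughout, keep every year.
6. Exclude capped periods whole, as deleting only turbid rows would leave a reference biased towards clear water. Calculate references and trends from the remaining years, stating that the baseline is now later.
7. If too little remains, base the target on Secchi depth. Warn that whole-metre readings can conceal change in very turbid inlets.
8. Compare colour between periods at matched Secchi depth, station and season. A ceiling that lifts everywhere at once while transparency holds steady points to equipment.
9. Report trends, targets and rankings with and without exclusion. Evidence for this problem is limited and its size has not been measured, so the authority needs to see its effect locally.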